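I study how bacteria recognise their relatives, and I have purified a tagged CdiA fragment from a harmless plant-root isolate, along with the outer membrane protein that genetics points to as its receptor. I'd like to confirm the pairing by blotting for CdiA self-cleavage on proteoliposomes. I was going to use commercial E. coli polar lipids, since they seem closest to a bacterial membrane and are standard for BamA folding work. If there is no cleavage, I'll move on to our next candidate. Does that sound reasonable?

A blank in that lipid could make you discard the right receptor. BamA-binding CdiA fails to cleave in polar extract even though BamA folds barrels there, apparently because CdiA only docks on the receptor and must enter the bilayer itself. Lacking lipopolysaccharide, extract is also a poor outer membrane mimic.

Begin with DMPC, the best of the saturated C10–C14 phosphatidylcholines that support the BamA-dependent reaction. Reconstitute your candidate at about 600 lipids per protein and prepare receptor-free vesicles in parallel. Incubate 2.5 µM receptor with 1 µM CdiA, freshly diluted from urea, at a stable 25 °C. Sample for four hours and score cleaved signal over total signal.

Don't avoid DMPC for fear that a thin membrane will bypass the receptor. For the BamA pair, expect about one molecule in ten to cleave without receptor and about seven in ten with it.

These preferences are known for just one fragment, so yours may differ. Next compare C12, C16 and unsaturated PC, plus PE and PG headgroups, each with and without receptor, before rejecting the candidate.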